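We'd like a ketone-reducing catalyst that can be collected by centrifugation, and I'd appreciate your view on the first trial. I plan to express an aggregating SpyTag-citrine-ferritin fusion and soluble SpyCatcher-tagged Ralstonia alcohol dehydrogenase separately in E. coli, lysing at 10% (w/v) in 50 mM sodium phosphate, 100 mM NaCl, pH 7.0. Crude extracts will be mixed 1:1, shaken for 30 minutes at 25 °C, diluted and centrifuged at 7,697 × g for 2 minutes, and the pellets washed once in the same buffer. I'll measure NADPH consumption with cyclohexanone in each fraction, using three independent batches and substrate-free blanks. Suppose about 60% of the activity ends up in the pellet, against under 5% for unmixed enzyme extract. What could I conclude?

The obvious reading is that the ferritin aggregates capture active enzyme and carry it into the pellet. That would be undone if the enzyme sedimented by itself, or if the pellet merely retained soluble extract. However, unmixed enzyme gives under 5%, and liquid left after dilution and washing could hardly hold 60% of the activity. Substrate-free blanks account for general NADPH oxidation, and host reductases should be minor and mostly soluble beside an overexpressed enzyme. The reading holds: you have an active ketone-reducing catalyst that a brief spin collects, with about 60% of the activity immobilised, most likely through the intended SpyTag-SpyCatcher coupling.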